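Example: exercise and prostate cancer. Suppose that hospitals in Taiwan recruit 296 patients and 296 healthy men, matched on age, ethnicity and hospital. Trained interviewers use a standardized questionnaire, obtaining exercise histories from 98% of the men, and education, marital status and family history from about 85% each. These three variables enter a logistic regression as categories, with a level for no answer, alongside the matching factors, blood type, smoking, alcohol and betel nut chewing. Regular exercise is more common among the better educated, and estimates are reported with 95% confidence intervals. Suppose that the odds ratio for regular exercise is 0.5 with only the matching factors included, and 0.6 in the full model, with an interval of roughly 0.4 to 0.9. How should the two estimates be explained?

Adjustment moves the odds ratio towards one, as expected if better-educated men both exercise more and are overrepresented among controls. The question is whether the handling of missing answers undermines that explanation.

A separate category for no answer is best justified in randomized trials, where baseline covariates are independent of treatment. Observational data lack that property. Here education is related to exercise, and the no-answer category mixes men of all educational levels, so some confounding survives within it.

Its likely size is small, however. Education is recorded for about 85% of the men, and the whole adjustment shifts the log odds ratio by only about 0.18. If that represents roughly 85% of the removable confounding, complete information would give an odds ratio of about 0.62. Reaching one would require a further shift of 0.51, nearly three times the entire observed adjustment. That would take an extreme pattern of nonresponse, which nothing here suggests.

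Odds ratios can also change on adding predictors without any confounding, because they are non-collapsible. That generally moves them away from one, so it does not explain this attenuation.

The difference is therefore best explained as modest confounding by the added variables, with education a plausible contributor, although the two models do not isolate its share. The estimate to report is 0.6, with its interval of 0.4 to 0.9. Regular exercise remains associated with roughly 40% lower odds of prostate cancer after adjustment, which does not by itself establish causation.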